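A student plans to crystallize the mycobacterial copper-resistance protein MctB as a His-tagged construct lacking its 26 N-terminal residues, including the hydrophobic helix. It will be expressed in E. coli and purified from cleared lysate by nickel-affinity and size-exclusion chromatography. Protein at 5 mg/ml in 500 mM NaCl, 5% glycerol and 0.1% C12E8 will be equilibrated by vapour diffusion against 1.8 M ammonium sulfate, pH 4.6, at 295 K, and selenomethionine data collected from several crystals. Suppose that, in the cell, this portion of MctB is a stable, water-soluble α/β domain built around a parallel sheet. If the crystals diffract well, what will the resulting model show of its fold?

I start with what diffraction responds to: the electron density of whatever is ordered in the crystal. Selenium anomalous differences supply phases without assuming a fold, so the map owes nothing to expectations about MctB. If there were no parallel sheet, I would see something else, such as the antiparallel strands of a barrel, and a good map would make that obvious.

Could something else supply the density? An E. coli contaminant can survive nickel purification and crystallize, and it would contain selenomethionine too. But it would have to outcompete the overexpressed protein after size exclusion, and its side chains and selenium positions would not fit the MctB sequence. That is both unlikely and easy to recognize.

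Next I wonder whether the construct or conditions could change the fold. Removing a hydrophobic N-terminal helix would matter if it formed part of the core, but the remaining portion is taken to be stable and soluble, and it is purified from cleared lysate without refolding. C12E8 at 0.1% is above its critical micelle concentration, yet it is a mild nonionic detergent that rarely unfolds stable soluble domains. Ammonium sulfate generally stabilizes compact proteins, and pH 4.6 is an ordinary crystallization condition. To change my answer, these would have to rebuild the sheet into another uniform, crystallizable structure. Shifting loops, peripheral helices or subunit contacts is far more plausible.

So I expect the model to show the same fold that this portion has in the cell: a compact α/β domain with a central parallel sheet, helices packed against it, a buried hydrophobic core and a largely polar surface. The tag and flexible ends or loops may be invisible. It will not show the deleted helix, and crystal contacts alone will not establish the cellular assembly, but the domain's fold should be reliable.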